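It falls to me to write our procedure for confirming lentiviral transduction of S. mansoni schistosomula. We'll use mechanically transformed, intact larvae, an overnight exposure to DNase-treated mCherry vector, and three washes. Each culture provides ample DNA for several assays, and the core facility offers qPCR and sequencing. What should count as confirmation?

Scarce material would normally be the concern, but we'll have DNA to spare.

I need to be careful about borrowing a cell-culture test for a complete organism. Asking whether an inhibitor removes a signal is informative only if the inhibitor operates where the signal arises. If I write in the customary antiretroviral test and it doesn't operate in larvae, everyone following my procedure will record false failures.

The available evidence, though slim, says to expect roughly equal provirus in treated and untreated schistosomula, even when sequencing supports integration. Choosing a drug that needs no activation doesn't rescue the test. Perhaps the worms exclude or expel these compounds.

So I'll specify two requirements. A matched vector dose, heated to 65°C for two hours, must give near-background early and late cDNA at 24–48 hours, with active vector clearly above it. Sequencing must also recover the vector end with at least 30 uniquely mapped host bases at mapping quality 30, with exact terminal-CA junctions reported separately.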